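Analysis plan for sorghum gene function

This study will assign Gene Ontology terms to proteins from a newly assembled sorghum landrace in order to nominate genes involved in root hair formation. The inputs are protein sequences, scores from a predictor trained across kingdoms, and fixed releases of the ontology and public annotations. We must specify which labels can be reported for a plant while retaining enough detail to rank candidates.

We will build the permitted vocabulary upward, combining experimental terms from all green plants, plant-only terms and their ancestors. Pruning downward could lose epidermal cell fate specification, which is curated for root genes although its ancestor, epidermis development, has been marked absent from plants.

Each taxon conflict will be judged on its annotations, with genuine plant processes retained and ancestors recomputed after removals. Predictions outside the vocabulary will become provisional assignments to the most specific permitted ancestor on each path. Because improved accuracy is unestablished, we will evaluate it on withheld experimental annotations.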